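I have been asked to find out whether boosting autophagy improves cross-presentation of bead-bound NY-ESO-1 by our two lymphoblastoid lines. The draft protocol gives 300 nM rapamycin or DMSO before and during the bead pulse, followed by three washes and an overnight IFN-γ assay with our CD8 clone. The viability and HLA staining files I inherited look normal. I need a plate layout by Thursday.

My instinct is to expect more IFN-γ, but I should budget for less. Rapamycin-treated B-cell lines can stimulate poorly even after washing, and normal viability, HLA and uptake would not exclude that. With beads alone, I could mistake general suppression for a processing defect.

So I need minimal peptide, which bypasses processing, under both treatments in both lines. I'll titrate peptide and beads to similar responses below the plateau first. That matters most, since saturating peptide could conceal suppression.

Each run will give me a drug/DMSO ratio, R, for each antigen. I'll test D = ln(R for beads) − ln(R for peptide) against zero across runs, assuming suppression scales both equally. Two reduced ratios with D near zero would suggest general suppression. Even a nonzero D needs a fluorescent-bead uptake measurement before I call it processing.

A pilot will supply D's standard deviation, s. Detecting a log effect d with 80% power at two-sided 0.05 takes about 8(s/d)² + 2 runs. Evidence for the decrease is narrow, so that pilot will also check its direction in our lines.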